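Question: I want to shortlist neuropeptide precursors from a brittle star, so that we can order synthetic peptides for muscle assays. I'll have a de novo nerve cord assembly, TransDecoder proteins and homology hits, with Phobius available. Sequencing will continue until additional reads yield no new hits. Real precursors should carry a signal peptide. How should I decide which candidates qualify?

Best answer: Most people would worry about depth, but sequencing to saturation covers that reasonably well.

Look instead at your criterion, which concerns the front of a protein whose front was picked by software. If the pick is too early, something that belongs at the tip appears internal and gets a different label. TransDecoder can include residues upstream of the true start codon, and Phobius can then label a precursor's signal peptide a transmembrane helix. A simple pass-or-fail screen would leave that precursor's peptides off your order.

Use two passes. First run all the hits, 5′-partials included. Among the negatives, find those with a helix starting within about 70 residues (a rough, unvalidated limit). Search upstream from the helix to the closest methionine, cut off everything before it, and rerun Phobius. If there is no methionine, leave the candidate unresolved. If a signal peptide emerges and known precursors start at about the same place, add it to your shortlist, flagged as trimmed.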